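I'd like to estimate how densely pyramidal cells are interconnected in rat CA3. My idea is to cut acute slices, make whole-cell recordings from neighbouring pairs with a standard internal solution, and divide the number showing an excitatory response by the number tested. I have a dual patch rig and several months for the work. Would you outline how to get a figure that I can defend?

A quick count would make CA3 look far more sparsely connected than it is. The ATP and GTP in standard internal solution cause most pyramidal-to-pyramidal connections in these slices to be missed, however good the recordings look.

Prepare your solution with neither Mg-ATP nor Na2-GTP; no replacements are needed. Record several hundred pairs sequentially at 33–35°C, checking for gradually fading responses. Expect about 4% to be connected, where the standard recipe would show less than 1%. State which solution you used, and present your figure as the minimum connectivity.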